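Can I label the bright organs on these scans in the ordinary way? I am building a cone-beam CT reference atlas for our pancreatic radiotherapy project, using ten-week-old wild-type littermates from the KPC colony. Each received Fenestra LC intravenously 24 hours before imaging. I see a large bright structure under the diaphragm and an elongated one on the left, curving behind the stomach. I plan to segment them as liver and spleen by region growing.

A day after injection, Fenestra LC can brighten a spontaneous KPC pancreatic tumour as well as liver and spleen. In a tumour-bearing animal, some patches may be as intense as liver, so region growing can merge cancer into a normal organ. Your mice are young wild-type littermates, however, and do not have the genotype that produces those tumours. The ordinary reading is right, and you can go ahead.

Place one seed well inside the structure under the diaphragm and label it liver. Place another in the elongated structure and label it spleen. Choose each intensity range from that organ's interior on the same scan, using kidney as an example of low uptake. Grow the regions, then page through the slices to remove any spill into ribs and to separate the organs where they touch. Treat the vessels within the liver consistently across animals.

Finish by checking that the outlines look anatomically sensible in all three planes. Your existing scans are sufficient, and there is no need for a tumour search or additional imaging.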